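The antibody MEM154 brightly stains donor natural killer cells carrying the V variant of the receptor CD16A. Engineered lines with the same variant can stain so faintly that they are assigned to the other variant, probably because they display far less receptor. A good donor control gives no warning.

Sparse neuron labelling has a related weakness. A dilute driver vector turns on a fluorescent reporter, but the hippocampal dilution can leave infected Purkinje cells unlit, probably because their activation threshold differs. In both cases, conditions proven on an easy target hide something present in a harder one.

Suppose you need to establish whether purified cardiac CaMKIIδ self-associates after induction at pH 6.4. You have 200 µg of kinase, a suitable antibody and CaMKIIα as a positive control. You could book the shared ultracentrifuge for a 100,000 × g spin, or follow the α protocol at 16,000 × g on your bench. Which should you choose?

Book the ultracentrifuge. Like the donor cells and hippocampus, α validates the conditions only for itself, so δ could be wrongly recorded as unable to cluster. The antibody problem is resolved by sequencing, whereas here, as with the driver, you can increase the input.

For δ this is a suspicion, but CaMKIIβ provides a close precedent. Its induced clusters, probably smaller or less dense than α's, largely escape 16,000 × g and show above background at 100,000 × g.

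1. Pre-clear the stock at 100,000 × g for 45 minutes at 4 °C.
2. Prepare induced reactions and non-induced controls at pH 7.4 with EGTA.
3. Spin both at 100,000 × g for 30 minutes at 4 °C, with duplicates at 16,000 × g.
4. Check that controls remain mostly soluble, then compare pelleted fractions. An induced increase confined to the harder spin would suggest β-like clusters.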